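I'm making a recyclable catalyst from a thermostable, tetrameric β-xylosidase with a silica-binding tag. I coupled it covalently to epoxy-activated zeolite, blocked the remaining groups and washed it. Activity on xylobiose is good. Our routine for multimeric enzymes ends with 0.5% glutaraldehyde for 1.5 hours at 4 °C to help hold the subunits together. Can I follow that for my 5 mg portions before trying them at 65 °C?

Follow your routine. Much stronger glutaraldehyde, around 10%, becomes relevant when a reversible peptide is the only anchor on bare zeolite and a brief, cold reaction must build a whole protein network to retain the enzyme. Your epoxy coupling has already supplied a covalent anchor, so you do not need that network.

Measure the initial activity, and set one portion aside untreated. In a fume hood, add 2 µL of 25% glutaraldehyde to 98 µL of 50 mM phosphate at your usual pH, and suspend a 5 mg portion in it. Turn the tube end over end for 1.5 hours at 4 °C. Remove the reagent with three buffer washes of 500 µL each, and assay again.

Next, cycle both portions with xylobiose at 65 °C. Check the supernatants for protein, since subunits that are not themselves anchored could still dissociate. Keep the treatment if it improves durability. If it costs too much activity, reduce the dose or omit it, because attachment to the carrier does not depend on it.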